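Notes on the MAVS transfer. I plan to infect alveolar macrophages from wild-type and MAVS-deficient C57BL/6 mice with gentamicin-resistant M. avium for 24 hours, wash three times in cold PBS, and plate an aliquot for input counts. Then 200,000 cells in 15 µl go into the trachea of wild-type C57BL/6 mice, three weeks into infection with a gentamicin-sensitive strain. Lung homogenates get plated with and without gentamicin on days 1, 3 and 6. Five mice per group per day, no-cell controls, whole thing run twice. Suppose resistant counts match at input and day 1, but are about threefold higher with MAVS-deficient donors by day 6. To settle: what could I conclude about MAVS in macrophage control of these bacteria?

The resistance marker tracks the bacteria, so could unequal donor cell survival explain the gap? Matching input and day 1 counts argue against unequal delivery or early clearance. A donor cell dying later would generally leave its bacteria in the lung, still countable, to be taken up by wild-type phagocytes in either group. That should tend to blur a genotype difference, so simple cell loss is an unlikely explanation for a threefold gap.

If both runs agree and the no-cell controls give no resistant colonies, I can conclude that MAVS in the transferred alveolar macrophages helps restrict M. avium in the infected lung. This is net control, covering both killing and slowed growth.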